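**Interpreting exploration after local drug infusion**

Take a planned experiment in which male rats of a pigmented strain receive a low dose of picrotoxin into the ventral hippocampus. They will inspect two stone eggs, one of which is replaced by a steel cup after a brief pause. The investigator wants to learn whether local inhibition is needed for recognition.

Preference scores arise from sampling as well as remembering. In male Lister hooded rats, 100–150 ng per side curtails sampling and can induce seizure-related signs in most, without aversive stress. Laboratories report differing outcomes, so check your rats against saline, measuring sampling, activity and signs over 30 minutes.

Calling the brief pause "hippocampus-independent" is unjustified, since dorsal inactivation impairs one-minute preference; add dorsal muscimol where this matters. If confounds accompany low scores, "recognition failed" exceeds the evidence. Write "novelty preference fell, alongside shaking and reduced sampling," as applicable.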